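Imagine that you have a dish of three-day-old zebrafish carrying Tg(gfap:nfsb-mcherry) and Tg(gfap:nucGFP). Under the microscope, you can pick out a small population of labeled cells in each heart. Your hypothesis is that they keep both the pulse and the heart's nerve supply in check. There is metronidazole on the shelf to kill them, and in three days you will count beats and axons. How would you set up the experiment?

Many of you will want to pour the drug into the dish. Think about where else you saw that label, though. It runs through the retina, brain and spinal cord, and nitroreductase makes the same lethal product there as it does in the heart. You would be damaging the nervous system while asking a question about the pulse.

So we use a needle. Put metronidazole into the caudal vein of these larvae, and the cardiac cells die, the heart speeds up, and its axon count rises. The retina keeps its glow. That last point stands on only a little fluorescence evidence, from animals that may have been kept precisely because their eyes looked normal.

Why might the route matter? Venous blood passes through the heart before the head, so perhaps the heart gets more drug. Or perhaps the drug goes everywhere, and screening and a less responsive retina account for the difference. Our design works under either explanation.

First, make up 10 mM metronidazole and cover the tube. Second, inject the caudal vein between days three and five, and inject control siblings with DMSO. Third, measure mCherry in the heart and retina of every fish. To stay in your experiment, a treated larva must pass two tests against the controls: less signal in the heart, and no change in the retina. Fourth, count beats and axons on day six.

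Fifth, and this is what earns you the conclusion, take separate larvae on day five and destroy the same cardiac cells with a laser. For their controls, fire at gfap-negative sites in the heart. These animals never meet the drug, and their brains are never targeted, so neither can explain a shared result.

You should expect the laser group to match the injected group closely. Split your dish today, then, with some larvae for injection and screening and the rest reserved for the laser on day five.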